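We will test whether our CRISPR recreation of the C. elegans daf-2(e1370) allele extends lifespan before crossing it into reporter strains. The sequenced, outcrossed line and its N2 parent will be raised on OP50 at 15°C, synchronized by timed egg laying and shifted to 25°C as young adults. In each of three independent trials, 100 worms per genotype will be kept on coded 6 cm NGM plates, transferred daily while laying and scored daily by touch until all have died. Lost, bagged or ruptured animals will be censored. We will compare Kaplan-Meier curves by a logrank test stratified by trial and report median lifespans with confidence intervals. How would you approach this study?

Following a mutant worm from the egg, I first ask whether it will become a normal adult. An e1370 larva at 25°C would arrest as a dauer, but this one grows at 15°C and meets the higher temperature only after that decision has passed. It may develop more slowly than N2, yet shifting at the young adult stage gives both strains a comparable start.

Over the next few days, its insulin-like signaling falls and it may retain eggs, so bagging could remove more mutants than controls. Those animals are censored, which makes the result a statement about worms that escape such deaths. With 300 starting animals per genotype and an expected effect of roughly a doubling, I doubt these losses would hide or manufacture the extension. Daily transfers during laying keep the worm fed and separate it from its offspring. Any late mutant progeny should arrest as dauers and be easy to distinguish from their mother.

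Later, the adult may become very still, which could be mistaken for death if scoring relied on spontaneous movement. Touch scoring addresses that, and an occasional mistake would tend to understate the benefit. The worm also spends weeks on warm agar, but a few nonreproducing adults eat little, and ordinary plate care handles drying. Live OP50 contributes to death in old worms, so resistance to it may explain some of the advantage. That is part of the phenotype this allele should reproduce.

Finally, I consider whether something other than the edit could lengthen life. Sequencing, outcrossing and comparison with the parent make a background mutation an unlikely source of such a large effect.

I would go ahead as planned. I am fairly confident that the remaining risks are too small to mislead the decision about crossing this line into the reporter strains.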